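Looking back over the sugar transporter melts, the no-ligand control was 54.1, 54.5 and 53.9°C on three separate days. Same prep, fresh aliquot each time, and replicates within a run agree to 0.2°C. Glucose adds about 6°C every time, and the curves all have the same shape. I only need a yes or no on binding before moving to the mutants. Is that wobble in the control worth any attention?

No, that wobble is normal, and you can call this a yes for glucose binding. Your controls span 0.6°C, while the shift is ten times that and appears every time with the same curve shape. Variation between days is usually larger than within a run, because each day brings small differences in thawing, dilution and the instrument.

Go ahead with the mutants. Run each with and without glucose in the same run, keep the glucose concentration fixed, and include wild type as a reference. Compare each protein's shift from its own control, since mutations often change the baseline melting temperature without affecting binding. Triplicates are plenty, and with your precision a repeatable shift above about 1°C is a sensible cutoff.

If a mutant melts normally but doesn't shift, try five to ten times more glucose before calling it a non-binder, since it may just have lower affinity. Include the same concentration of L-glucose in that test, because concentrated sugar can stabilise proteins nonspecifically.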